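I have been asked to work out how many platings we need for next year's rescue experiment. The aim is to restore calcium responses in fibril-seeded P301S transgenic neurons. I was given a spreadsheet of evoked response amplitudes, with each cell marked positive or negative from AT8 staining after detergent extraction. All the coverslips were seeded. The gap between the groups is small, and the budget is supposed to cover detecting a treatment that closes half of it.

My estimate depends on whether those negative cells are healthy. Extraction can conceal widespread AT8 staining induced by seeding. With a fraction f of controls equally impaired, the gap becomes (1 − f) times the real deficit. Sample size scales roughly with the inverse square of the effect, so a halved gap would quadruple my estimate. A treatment helping both groups might not close it at all.

I can't assume this applies here, since results vary between labs. Before budgeting, I'll request seeded and unseeded P301S coverslips fixed in detergent-free 4% paraformaldehyde, then permeabilised and stained for AT8 and a neuronal marker.

If staining separates them, we'll classify newly recorded cells blind, without extraction, as inclusion-bearing, early-pathology or apparently unaffected. I'll try several cutoffs around the unseeded 95th to 99th percentiles, covering somata and neurites. If AT8 is high in both, we'll score only inclusions, using MC1, pFTAA or extraction.

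Either way, I need responses from mutant and wild-type cultures, with and without seeds. I'll choose the effect size after seeing whether negative neighbours respond like unseeded P301S neurons.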